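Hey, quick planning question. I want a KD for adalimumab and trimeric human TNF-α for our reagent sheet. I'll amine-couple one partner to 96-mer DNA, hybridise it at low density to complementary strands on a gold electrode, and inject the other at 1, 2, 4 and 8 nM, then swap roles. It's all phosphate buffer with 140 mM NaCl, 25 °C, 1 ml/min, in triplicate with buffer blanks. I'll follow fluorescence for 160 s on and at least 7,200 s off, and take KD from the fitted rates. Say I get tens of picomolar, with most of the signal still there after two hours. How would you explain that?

Let's put rough numbers up. If 80% of the signal survives 7,200 s, we have an off-rate near 3 × 10⁻⁵ per second. A typical on-rate of 10⁶ per molar per second then gives 30 pM. Our injections reach about 15 to 70% occupancy, enough to fit, and even 1 nM delivers nearly 3 pmol, far more than a sparse electrode consumes.

Could tethering manufacture that affinity? To disguise a nanomolar interaction, bridging or rebinding would have to slow escape at least thirtyfold. Both partners are multivalent, but low density limits bridging, fast flow removes released protein, and DNA holds them clear of the gold. Agreement after swapping roles would also argue against coupling damage.

We should also compare clocks. Dilute TNF can shed subunits over minutes, so tethered trimers may decay during a long buffer baseline. We should inject promptly after loading and dilute soluble TNF freshly. Once bound, adalimumab spans adjacent subunits and stabilises the trimer, making the long wash less troubling.

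We can therefore explain the result as tight binding with slow dissociation, with a half-life of roughly six hours. Put the KD on the sheet with both rates, the orientation and the buffer conditions, specifying intact IgG against trimeric TNF-α.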